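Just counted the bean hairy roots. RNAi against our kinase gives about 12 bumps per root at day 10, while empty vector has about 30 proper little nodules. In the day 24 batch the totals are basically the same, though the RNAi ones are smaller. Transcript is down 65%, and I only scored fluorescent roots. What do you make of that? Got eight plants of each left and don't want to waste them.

It looks like delayed nodulation, with numbers catching up as autoregulation caps the controls. Slow infection is my first guess, followed by slow primordium growth. The smaller nodules may simply be younger, and with 35% of the transcript left, a null could be much worse.

Assuming your remaining plants are already inoculated, I would harvest them together at about day 28 to 30:

- Record nodule number, diameter and color per fluorescent root, plus root length, since weak roots also make smaller nodules.
- Freeze a piece of each root for qPCR. Each is an independent transformation, so stronger knockdown should track with smaller nodules.
- Fix and section nodules, including controls of matching size, and stain with toluidine blue. Sparse infected cells suggest an infection or release defect, while normal, well-filled tissue favors delay or slow growth.

If they are still uninoculated, use marked rhizobia and harvest all of them at about day 7. Stalled threads would implicate infection, whereas normal threads with few cortical divisions would implicate primordium initiation.

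Either way, treat the plant as your replicate and keep to one time point, because eight won't stretch to two. In the next batch, add a second, nonoverlapping RNAi fragment to check that you aren't silencing a related kinase.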